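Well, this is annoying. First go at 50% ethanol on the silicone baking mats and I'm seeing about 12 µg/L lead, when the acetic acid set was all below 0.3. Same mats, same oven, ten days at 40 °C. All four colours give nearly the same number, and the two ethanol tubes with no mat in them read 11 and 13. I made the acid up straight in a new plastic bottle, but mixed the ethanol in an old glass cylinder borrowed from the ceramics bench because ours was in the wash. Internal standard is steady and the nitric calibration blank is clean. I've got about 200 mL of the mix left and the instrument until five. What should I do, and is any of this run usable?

The lead almost certainly came in with the ethanol mix, most likely from glaze residue in that cylinder. Your acetic acid results stand. The ethanol lead results need repeating, because subtracting a blank of 11 to 13 µg/L would hide any small migration. Other elements are usable only where their blanks are clean.

Before five, I'd do this:

1. Run the leftover mix. About 12 µg/L means the lead was there before incubation. If it's clean, suspect the tubes or caps and soak some from another lot.
2. Make fresh 50% ethanol by weight in new plastic, using the same ethanol and water, and run it. If it's high, test the water and another ethanol bottle, then replace the culprit.
3. Stand some fresh mix in the borrowed cylinder for an hour and run that. A rise confirms the source, though a clean result won't clear it, as your first batch may have stripped the residue.
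4. Once a fresh mix reads below about 0.3 µg/L, restart with new mat pieces, new tubes and three blanks. The old pieces may have picked up lead.

Dilute everything as before, with standards matched for ethanol. Add a spare blank to read at your next instrument slot, so any remaining contamination doesn't cost you another ten days.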